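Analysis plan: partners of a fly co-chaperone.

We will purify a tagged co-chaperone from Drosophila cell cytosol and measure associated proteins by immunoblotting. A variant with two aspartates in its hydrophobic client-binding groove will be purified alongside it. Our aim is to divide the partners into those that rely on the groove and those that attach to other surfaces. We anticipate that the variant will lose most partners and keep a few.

The essential step is to test every retained partner against a second variant, with lysines at the same two positions, before assigning it. In human TRC40, golgin-84 withstands groove aspartates that reduce most clients' binding, yet its binding falls substantially with lysines. CASP binds both variants. Whether our co-chaperone has comparable exceptions is something the aspartate variant alone cannot reveal.

We will prepare cytosol without detergent or crosslinker from cells carrying empty vector, the parent, the aspartate variant or the lysine variant. All four pull-downs will be processed together and blotted side by side, with no survivor exempted on the basis of its sequence. Partner signals will be corrected for empty-vector background, divided by bait signal and expressed relative to the parent. A known groove client, expected to drop with the aspartates, will serve as the control.

Partners reduced by either variant will be reported as groove-sensitive. Those that remain above background with both will be regarded as provisional binders of another surface and taken forward for site mapping.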